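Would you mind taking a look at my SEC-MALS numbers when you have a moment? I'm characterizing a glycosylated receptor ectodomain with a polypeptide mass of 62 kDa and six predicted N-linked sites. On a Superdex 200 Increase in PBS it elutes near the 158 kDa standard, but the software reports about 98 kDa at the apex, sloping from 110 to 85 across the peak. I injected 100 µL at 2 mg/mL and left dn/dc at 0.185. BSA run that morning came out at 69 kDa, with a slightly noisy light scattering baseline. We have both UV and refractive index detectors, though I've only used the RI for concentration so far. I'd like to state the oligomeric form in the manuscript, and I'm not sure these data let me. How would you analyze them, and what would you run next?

These data don't yet establish the oligomeric state. My best bet is a glycosylated monomer with some dimer, either exchanging or incompletely resolved. Six N-glycans typically add 6 to 18 kDa, giving a monomer of about 70 to 80 kDa and a dimer of 140 to 160, so 98 fits neither. Disregard the 158 kDa standard, since glycans and elongated shapes both cause early elution.

I'd start by reanalyzing the existing run:

- Use the BSA monomer peak to check normalization, detector alignment and band broadening. It should be flat at about 66.4 kDa. Yours is only 4% high, which can't explain 98, but misalignment can create a slope.
- Run protein conjugate analysis with UV and RI together, using the sequence-derived extinction coefficient and dn/dc values of 0.185 for protein and about 0.145 for glycan. This gives the polypeptide mass separately, to compare with 62 and 124 kDa. Correcting dn/dc alone will only raise the total by a few percent.

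A steady protein mass near 62 kDa with a falling glycan mass means a heterogeneously glycosylated monomer. That much glycan would suggest O-glycosylation too.

Next, equilibrate overnight in freshly 0.1 µm filtered PBS to quiet the baseline, spin the sample, and inject 100 µL at about 0.5, 2 and 6 mg/mL, alongside fresh BSA.

- If protein mass rises and the peak elutes earlier with concentration, you have reversible self-association.
- If the peak stays put but its leading edge is heavy, suspect stable dimer or aggregate. Reinject front and back fractions, and run a nonreducing gel to look for disulfide-linked dimer.

If it remains ambiguous, sedimentation velocity AUC is the best independent test. Mass photometry is quicker, but its nanomolar concentrations will miss a weak dimer.

Should the protein mass hold near 62 kDa throughout, you can write "monomeric by SEC-MALS with conjugate analysis", giving both component masses and the concentration range.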